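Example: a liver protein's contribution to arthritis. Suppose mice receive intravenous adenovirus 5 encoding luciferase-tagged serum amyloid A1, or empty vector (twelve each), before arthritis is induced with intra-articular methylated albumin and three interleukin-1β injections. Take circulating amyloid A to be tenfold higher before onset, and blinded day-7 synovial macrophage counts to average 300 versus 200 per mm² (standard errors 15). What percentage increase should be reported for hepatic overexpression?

The difference is 100 macrophages per mm² on a baseline of 200, so what needs checking is whether the empty-vector mice supply the right baseline.

Intravenous adenovirus 5 inflames the liver and provokes an acute-phase response of its own, and interleukin-1β induces endogenous amyloid A too. Both groups receive those stimuli, however, so with matched particle doses and comparable vector preparations they are shared background. The tenfold difference before onset shows that the vector response has not erased the intended contrast. Endogenous amyloid A may narrow the gap once arthritis begins, but that would tend to reduce the effect. It also means you are measuring the effect of extra protein, which is different from the total contribution of the animal's own.

The part that does not cancel is luciferase, since only one group makes a bulky foreign tag. It could alter how amyloid A behaves or add an immune response against transduced hepatocytes. To explain the result by itself, though, that response would have to raise macrophage density by half in a distant joint, on top of the much stronger stimuli from viral antigens, methylated albumin and interleukin-1β that both groups share. That seems unlikely over this short course. A luciferase-only vector would test it directly, and meanwhile the tag should be named in the result.

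I would report a 50% increase in day-7 synovial macrophage density with hepatic overexpression of luciferase-tagged SAA1, relative to empty vector. Taking the standard errors as between-mouse values, the difference is 100 with a standard error of about 21, and the ratio of 1.5 has a rough 95% confidence interval corresponding to a 25% to 80% increase.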